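Doubled fluorescence from a certain voltage dye means roughly 25–30 mV. Calibrate it with borrowed sodium and chloride permeabilities that are too high, I read, and the calculated voltage range shrinks, so the dye seems more sensitive than it is. The curve stays smooth. An error in something assumed has moved silently into something fitted.

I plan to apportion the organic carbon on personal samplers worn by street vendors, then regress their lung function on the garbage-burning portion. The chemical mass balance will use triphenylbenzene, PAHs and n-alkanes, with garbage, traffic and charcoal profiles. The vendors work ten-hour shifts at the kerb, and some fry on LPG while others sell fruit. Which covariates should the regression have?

Before covariates, I need to trust the exposure. My borrowed permeability is an LPG contribution of zero, and my dye sensitivity is garbage carbon. With a real contribution missing, I'd expect garbage to rise, probably by absorbing the burners' PAHs. It would rise most for the fryers, so I could mistake an effect of frying for one of rubbish smoke. For personal samplers this is only a suspicion.

The dye is rescued by dropping doubtful terms, whereas I need to add one. I can't count on triphenylbenzene as an anchor. In ambient air, on modest evidence, leaving out gas worth 1–2% of organic carbon can make garbage 1.3–1.7 times larger and the unapportioned part smaller, at much the same R². I won't use those factors as corrections. I'll include gas in the base run, with natural gas standing in for LPG, and refit without it to see whether fryers shift more than fruit sellers. The regression will use the estimates made with gas included.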